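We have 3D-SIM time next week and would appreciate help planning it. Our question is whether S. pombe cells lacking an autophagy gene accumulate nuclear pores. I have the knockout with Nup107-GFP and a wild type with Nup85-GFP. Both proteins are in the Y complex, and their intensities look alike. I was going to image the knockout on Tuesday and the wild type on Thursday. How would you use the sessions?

First build a wild type with Nup107-GFP, even if that means rebooking. Different nucleoporins can give reproducibly different counts despite matching intensity and subcomplex, so your present pair confounds the knockout with the marker.

Image both Nup107-GFP strains in every session, using independent cultures and one cell cycle stage, since counts also vary between experiments. Divide each nucleus's pores per unit area by that session's wild-type mean, and report those ratios. If Nup85-GFP was your previous standard, run it alongside over several replicates while you establish the new baseline.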